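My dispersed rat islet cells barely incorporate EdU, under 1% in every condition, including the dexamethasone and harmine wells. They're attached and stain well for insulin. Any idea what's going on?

With harmine flat too, my first suspect is too short an EdU pulse. Adult beta cells enter S phase so rarely that a few hours of labeling can leave everything under 1%. Try 10 µM EdU for the last 72 hours of a five or six day treatment, using 10 µM harmine and 100 nM dexamethasone.

Next is failed detection, usually from oxidized ascorbate additive, so make that fresh and use the cocktail within 15 minutes. Dispersed islets usually contain dividing fibroblasts, so check your existing images. Bright insulin-negative nuclei mean the chemistry works.

Third is the culture itself. Low glucose restrains replication, so use about 10 mM, and start treating after one to three days of recovery. Purified rat beta cells without serum can lose their steroid response by day 6. That may not hold for mixed islet cells or harmine, but if you dosed late, compare with a day 1 start. Cells from older rats also respond poorly, so use animals around eight weeks old if you can.

To separate these in one run, stain for Ki67 alongside EdU and include any dividing cell line with a two-hour pulse. A blank cell line means the EdU or click reagents are at fault. Induced Ki67 with little beta cell EdU points to the labeling window. If both stay low while the cell line labels, the cells really are quiescent, and I'd try young islets with fresh harmine. Count a few thousand beta cells per condition, since small rises are easily missed.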